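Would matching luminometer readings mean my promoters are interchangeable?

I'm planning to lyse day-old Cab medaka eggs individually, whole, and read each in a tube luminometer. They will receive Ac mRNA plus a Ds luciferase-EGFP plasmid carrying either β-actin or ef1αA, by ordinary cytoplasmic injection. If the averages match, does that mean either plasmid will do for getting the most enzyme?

No. Those promoters perform alike in the cytoplasm, which hides a large difference. Yolk injection raises ef1αA activity about 3.5-fold, to roughly five times that of β-actin in the yolk. The β-actin plasmid gains nothing. Reading eggs singly doesn't change this.

Add a group receiving 2–4 nL in the yolk at the one-cell stage, with ef1αA plasmid at 10 ng/µL and Ac mRNA at 100 ng/µL. Use split clutches, equal volumes and uninjected blanks. Somewhat more eggs will die, so score those as zero and choose the highest background-corrected average.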